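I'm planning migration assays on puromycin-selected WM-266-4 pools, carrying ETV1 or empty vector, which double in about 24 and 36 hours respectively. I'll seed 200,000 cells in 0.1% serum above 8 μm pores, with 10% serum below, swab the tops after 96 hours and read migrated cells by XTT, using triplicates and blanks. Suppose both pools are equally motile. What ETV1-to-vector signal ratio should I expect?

XTT responds to the reducing activity of living cells, so your signal reflects how many cells are under the membrane at 96 hours and how active each is. It cannot distinguish a cell that crossed from one born there.

That matters with these growth rates. In 96 hours, the ETV1 pool can double four times, a 16-fold increase, while the vector pool doubles about 2.7 times, roughly sixfold. Cells that crossed immediately would therefore give a ratio near 2.5 with identical motility. Those growing for only the last 48 hours would give about 1.6. Low serum on top offers little protection, because migrated cells sit in 10% serum, and serum diffuses upward over four days, letting the upper population grow too. Swabbing and blanks correct neither effect.

Crowding could work the other way. If these are 24-well inserts, with about 0.3 cm² of membrane, 200,000 cells already exceed a monolayer. The underside could fill, or the XTT response could flatten, pushing the ratio towards one and hiding real motility differences as well. Larger inserts would be less affected. ETV1 might also change XTT reduction per cell, but nothing here suggests an effect comparable to the known growth difference.

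Expect a ratio of roughly 1.5 to 2.5, with about twofold a reasonable guess unless the membrane or assay saturates. That would look like enhanced migration even though there was none. I would shorten the assay to around 8 to 12 hours, when growth alone contributes at most about 1.08 to 1.12-fold, seed roughly 50,000 cells per 24-well insert, and count stained nuclei on the underside. Run parallel wells to measure cell number over the same interval. If you need longer, block division with a mitomycin C dose that leaves both pools viable.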